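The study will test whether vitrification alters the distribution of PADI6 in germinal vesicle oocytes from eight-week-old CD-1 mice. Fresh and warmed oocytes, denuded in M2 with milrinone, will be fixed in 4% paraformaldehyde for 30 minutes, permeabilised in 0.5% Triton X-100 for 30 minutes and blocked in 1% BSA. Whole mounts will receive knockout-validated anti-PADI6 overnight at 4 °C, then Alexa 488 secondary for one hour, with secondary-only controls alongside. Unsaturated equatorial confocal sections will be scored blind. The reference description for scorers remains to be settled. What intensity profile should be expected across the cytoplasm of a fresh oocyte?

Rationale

The reference description has to reflect both where PADI6 resides and where antibody can reach it. PADI6 is an exceptionally abundant component of the cytoplasmic lattices, which extend throughout the fully grown oocyte. The protein should therefore be broadly distributed outside the germinal vesicle, suggesting at first a nearly flat profile.

That abundance, however, complicates staining in an intact cell some 75 micrometres across. Incoming antibody meets a dense, crosslinked field of binding sites and is captured near the surface, so the labelled front advances only as those sites fill. Triton removes membrane barriers without reducing this binding capacity. Overnight incubation may leave the primary short of the centre, and a single hour gives the secondary even less opportunity. The likely result is a bright peripheral shell, easily mistaken for cortical localisation, although laboratories have reported mixed results on this artefact.

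Neither specificity control addresses this possibility. Knockout validation establishes that the signal depends on PADI6, while secondary-only samples measure background, and both would pass with the interior unlabelled. Optical attenuation is a weaker concern, since mouse oocytes are fairly transparent and should show only modest dimming at equatorial depth. Detector saturation is already excluded. Meiotic progression is also unlikely to alter the pattern, because milrinone maintains arrest and the germinal vesicle is visible during scoring.

Antibody access thus remains the main risk to the comparison. Vitrification could change lattice packing or permeability after fixation, shifting the depth of staining without moving the protein. Equally, a real change in the interior could go unseen, however carefully scorers are blinded.

Scorers should be told to expect a bright subcortical rim fading towards a dim centre, with little nuclear signal, and that this probably reflects limited penetration into a broadly filled cytoplasm. The rim is likely, although its steepness will depend on antibody concentration. Before any difference is called redistribution, a subset of fresh and warmed oocytes should be physically sectioned and then stained, giving cortex and centre equal exposure.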